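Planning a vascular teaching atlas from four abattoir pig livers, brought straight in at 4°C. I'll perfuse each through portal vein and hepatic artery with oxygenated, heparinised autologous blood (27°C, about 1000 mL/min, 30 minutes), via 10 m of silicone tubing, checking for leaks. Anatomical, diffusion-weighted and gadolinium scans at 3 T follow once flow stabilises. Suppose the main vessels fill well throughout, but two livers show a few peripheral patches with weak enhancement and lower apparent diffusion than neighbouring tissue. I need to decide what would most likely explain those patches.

I start with what the two signals share. Weak enhancement means that little gadolinium reaches the tissue. Lower apparent diffusion can reflect both lost microvascular flow, especially when low b-values are included, and the swelling of cells deprived of oxygen. With the main vessels filling well, that points me towards small territories that are not being perfused.

Could warming and reoxygenation themselves have caused the damage? Some reperfusion injury is possible, but thirty minutes at 27°C after a short cold period is mild, and 1000 mL/min is a reasonable total flow for a pig liver, provided most goes through the portal vein. To explain these images, the injury would have to shut down a few discrete areas while sparing their neighbours and two other livers. I would expect it to be more widespread, so I rank it as a minor contributor.

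I also wonder about temperature, since water diffusion falls by roughly 2 to 3% per degree. A patch remaining five degrees colder could read roughly 10 to 15% lower without being dead. That could matter here, but a patch would stay cold mainly because warm blood was not reaching it, which supports the same explanation.

That leaves obstruction acquired during retrieval or connection. Blood remaining in an abattoir liver can clot before perfusion begins, and heparin added later will not dissolve it. Air can also enter cut vessels or cannulae. Either would block a few small branches and vary from organ to organ, as seen here.

I would read the patches as local perfusion defects, most likely from small retained clots or trapped air, and label them as preparation artefacts in the atlas. Wedge shapes would support this, marked gradient-echo blooming would favour air, and cutting the patches open may reveal clot. A prompt heparinised flush at retrieval and bubble-free cannulation should reduce them.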